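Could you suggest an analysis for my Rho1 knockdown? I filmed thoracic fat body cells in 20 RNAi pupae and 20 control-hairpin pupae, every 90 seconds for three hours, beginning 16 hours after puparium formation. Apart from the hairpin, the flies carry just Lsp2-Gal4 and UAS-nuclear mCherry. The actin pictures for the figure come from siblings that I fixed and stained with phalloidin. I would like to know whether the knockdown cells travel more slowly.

Go ahead and compare the two groups directly. Speeds in these cells need extra scrutiny when a live actin reporter is expressed, because Utrophin-GFP and even normal-looking GMA-GFP alter movement, which makes LifeAct-GFP the first choice for live work. Your actin label went onto separate animals after fixation, so it cannot have affected the filmed cells, and no additional cross is needed.

Track the nuclei, fix errors and keep tracks of 90 minutes or longer. Divide path length by duration, average within each pupa, and report the difference between genotypes with a confidence interval, treating pupae as replicates.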